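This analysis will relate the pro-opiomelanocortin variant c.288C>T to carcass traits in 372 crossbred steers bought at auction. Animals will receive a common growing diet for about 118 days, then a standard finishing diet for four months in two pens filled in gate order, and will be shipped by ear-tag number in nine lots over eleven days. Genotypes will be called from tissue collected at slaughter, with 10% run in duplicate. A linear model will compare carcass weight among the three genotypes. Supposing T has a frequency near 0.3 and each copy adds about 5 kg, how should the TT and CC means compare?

I'll start with the counts. With T at 0.3 and approximately Hardy-Weinberg proportions, I expect about 182 CC, 156 CT and 33 TT steers, so the small TT group will limit precision.

Could pens or shipping dates distort the comparison? Both can affect weight, but they bias it only if genotypes are unevenly spread across them. Gate order and ear tags are assigned without knowledge of genotype and should have little relation to it. Even a 10 kg pen difference, with a 20 percentage point imbalance between TT and CC, would shift the contrast by only 2 kg. Eleven days at roughly 1 kg of carcass gain daily separates the extreme lots by about 11 kg, but the genotypes' average slaughter dates should differ by less than a day. I would include pen and lot to absorb noise, without expecting them to change the answer.

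I also wonder about ancestry, since these are auction crossbreds. To erase the effect, breed composition would have to differ substantially between genotypes and track weight in the opposing direction. Nothing given indicates that, although it is a reason not to treat an association as proof of causation.

I expect TT carcasses to average about 10 kg more than CC, with CT halfway between. Assuming a rough residual standard deviation of 30 kg, that contrast has a standard error near 6 kg, so the true difference could easily miss significance. Fitting the number of T copies would give somewhat better power.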